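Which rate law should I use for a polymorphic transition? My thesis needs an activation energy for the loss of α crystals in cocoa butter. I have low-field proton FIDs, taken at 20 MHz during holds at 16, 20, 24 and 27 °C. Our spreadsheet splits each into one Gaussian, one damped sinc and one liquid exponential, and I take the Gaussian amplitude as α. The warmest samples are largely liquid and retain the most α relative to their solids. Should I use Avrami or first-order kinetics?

Neither will give a meaningful activation energy until the α fractions are sound. A lone sinc misses part of the β/β′ decay, and the Gaussian probably takes it up. In partly melted fat, this can make a mainly β/β′ solid look mainly α. A Gaussian time constant of 8–10 µs is a warning.

Repeat the holds, appending a CPMG train that covers the liquid decay to 100 µs of FID. Use non-negative least squares on these fixed shapes:

- Confine α to 20 Gaussians, exp[−½(t/T)²], spanning 11–13 µs.
- Give β/β′ 40 terms of exp[−½(Bt)²]·sin(At)/(At), spanning A = 0.145–0.190 rad/µs, plus 100 exponentials spanning 17–45 µs.
- Use 100 exponentials each for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Space the exponentials logarithmically and the others linearly. Optimise B on tempered butter, expecting 0.060–0.067 µs⁻¹, and fix it. Divide each class's summed amplitude by the total.

Then compare rate laws using replicate tubes. The fractions are semi-quantitative and only thinly validated, so check early and late samples by diffraction.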